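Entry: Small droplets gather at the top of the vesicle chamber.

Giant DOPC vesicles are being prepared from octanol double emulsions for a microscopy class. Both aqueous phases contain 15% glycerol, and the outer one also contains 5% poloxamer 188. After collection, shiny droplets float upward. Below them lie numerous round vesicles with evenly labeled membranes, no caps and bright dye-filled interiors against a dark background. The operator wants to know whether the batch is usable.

Use the batch and keep the recipe. The floating droplets are the octanol that normally leaves as each bilayer forms.

Free oil deserves suspicion when a preparation uses 5% poloxamer without glycerol. Vesicles can then rupture during separation, although labs differ widely for unidentified reasons, which is why a small dye-retention check is worthwhile. Where that check shows bursting, 0.1% w/v is the concentration to try.

This preparation has glycerol on both sides of the membrane, and 5% is customary in such recipes. The images also supply the check, since rupture would leave few vesicles and a bright background. With no caps present, there is no stalled separation that would call for slower flow, extra lipid or centrifugation.

Proceed as usual. Let the oil rise, draw gently from beneath it with a wide-bore tip, and transfer the vesicles into an osmotically matched solution. Count filled, labeled vesicles in several fields to confirm that they survived handling. If the class needs evidence of single bilayers, compare calcein release in α-hemolysin-treated and untreated portions.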